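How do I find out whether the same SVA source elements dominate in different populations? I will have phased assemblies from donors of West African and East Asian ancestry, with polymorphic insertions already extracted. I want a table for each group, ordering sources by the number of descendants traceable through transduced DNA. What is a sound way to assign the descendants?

Take most care over what you throw away. The familiar rule of at least 30 bp with one reference hit loses descendants, because human polymorphic SVAs carry transductions as short as 9 bp and longer ones that map repeatedly. If those losses differ among sources, your order could change.

1. Align every insertion plus 500 bp on each side to its subfamily consensus. Check it manually and save extra non-poly(A) 3′ sequence lying inside its target-site duplications (TSDs).

2. Search GRCh38, T2T-CHM13 and both groups' insertions for sources. A source may itself be polymorphic and missing from the references.

3. For segments under 30 bp, choose candidates by the SVA sequence alone, then compare the segment with what follows their tails. You are looking for the candidate's own TSD.

4. Do the same with an equal number of unrelated SVA tails, since the false-positive rate of short calls is not known. Set your cutoff at the shortest length where candidates clearly match more often. If they do no better, leave those segments out of confirmed counts.

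5. For longer segments, map the parts separately, as they can come from different loci, and filter by percent identity. Strike out as the origin any hit followed by poly(A) or enclosed with an SVA in one TSD pair. Prefer hits found at the corresponding chimpanzee position. If several remain, call the origin ambiguous.

6. Look for a source beside the origin, and confirm it by finding its TSD in the segment. Also consider the SVA copies struck out in step 5, because one can be the immediate parent. Crediting every descendant to the original locus could hide an active daughter element.

Expect no recoverable source for roughly one in six transduction carriers, and give those an unassigned row. Produce each table with and without short calls, and compare the populations using one shared cutoff from step 4.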